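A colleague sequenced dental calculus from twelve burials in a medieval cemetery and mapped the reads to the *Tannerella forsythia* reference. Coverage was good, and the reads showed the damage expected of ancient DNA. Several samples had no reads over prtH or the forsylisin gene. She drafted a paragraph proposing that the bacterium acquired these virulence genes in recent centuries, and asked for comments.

Most people would map first, as she did, but coverage and damage cannot establish species. Ancient calculus often contains *Candidatus* Tannerella abscondita, a sister species that maps to *T. forsythia* yet lacks both genes, mimicking a less virulent ancestor. She should assemble and bin each sample de novo, then cluster the genomes with others from across the genus at 95% average nucleotide identity. After confirming that the clusters form clades, she can choose references and compare periods within each species. If the trend vanishes, it reflected which species she sampled.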